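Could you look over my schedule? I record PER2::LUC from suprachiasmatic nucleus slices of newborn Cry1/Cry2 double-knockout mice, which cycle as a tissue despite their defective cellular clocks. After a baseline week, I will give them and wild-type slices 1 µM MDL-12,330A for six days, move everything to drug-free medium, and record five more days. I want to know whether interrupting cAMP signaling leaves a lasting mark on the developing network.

Add a second washout. After this treatment, Bmal1-null slices usually stay arrhythmic through one medium change, although wild types restart immediately. Whether Cry mutants do likewise is unknown, but your schedule could mistake such a delay for lasting damage.

After your five days, transfer every insert into another 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Record at 36 °C for at least another week. Look for repeated peaks resembling each slice's baseline, and report the fraction recovering after each change before claiming any lasting effect.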